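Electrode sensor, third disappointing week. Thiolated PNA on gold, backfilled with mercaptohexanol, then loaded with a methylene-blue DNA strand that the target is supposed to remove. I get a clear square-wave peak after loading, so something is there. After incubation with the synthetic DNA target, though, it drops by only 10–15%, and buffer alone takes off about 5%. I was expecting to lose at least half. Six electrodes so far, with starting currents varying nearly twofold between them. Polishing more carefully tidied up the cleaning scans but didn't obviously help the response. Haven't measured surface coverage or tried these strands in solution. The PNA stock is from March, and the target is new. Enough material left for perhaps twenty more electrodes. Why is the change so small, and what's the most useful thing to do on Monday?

My best bet is that the target cannot reach the toehold because the layer is crowded. Neutral PNA packs densely and tends to aggregate on gold. Next likeliest is that much of your peak comes from methylene-blue DNA adsorbed outside a duplex. The third possibility is a design that displaces poorly anywhere. Even in solution, DNA displaces DNA from PNA slowly, and a six-base toehold can need hours with nanomolar target. PNA age is a lesser suspect.

On Monday, test the strands in solution before spending more electrodes. Anneal PNA and reporter at about 1 µM, add twofold excess target for your usual incubation, and run a native gel alongside duplex and free reporter, staining for DNA. If little reporter is released, check the target sequence and orientation, then shorten the reporter to expose ten PNA bases at the end away from the gold, provided the duplex stays stable. Release at these concentrations can still hide a reaction too slow for more dilute target.

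If release works, use eight electrodes in pairs: your usual PNA concentration, tenfold less, thirtyfold less, and mercaptohexanol alone. Load them all, rinse until the peak is stable, then add 1 µM target and read over two hours. Compare percentage changes at a fixed frequency, which largely accommodates your variable starting currents.

A smaller peak with a larger fractional drop points to crowding. A substantial peak without PNA means adsorption, so backfill longer and wash with 0.05% Tween 20. If neither shows up, try 37°C, then immobilising preformed duplex, which spaces the PNA out.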